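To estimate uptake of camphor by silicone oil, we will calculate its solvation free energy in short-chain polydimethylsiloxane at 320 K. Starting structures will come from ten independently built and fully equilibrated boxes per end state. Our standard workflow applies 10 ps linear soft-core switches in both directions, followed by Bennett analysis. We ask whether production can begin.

Dependence on a single chain packing, the familiar objection, is met by the ten boxes. However, the workflow makes a dense material surrender space almost at once. Structures that cannot adjust in time hold on and then yield abruptly, dissipating work.

Chain segments may therefore stay inside the growing camphor, as water does in fast hydration calculations. That would raise insertion work and leave the predicted uptake poorly determined.

I recommend first testing enveloping distribution sampling alongside the soft cores. Negative s draws ΔU = U_B − U_A toward an advancing offset, which clears cavities earlier in water, though this is unproven for silicone. From the end-state means μ and standard deviations σ of ΔU, build E(λ) = (1−λ)μ_A + λμ_B and an initial s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Include the offset's change in the work and add E(1) to the A-to-B result. Use this path for production if (⟨W_forward⟩ + ⟨W_backward⟩)/2 falls below its linear-coupling value, extending the switches if overlap remains poor.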